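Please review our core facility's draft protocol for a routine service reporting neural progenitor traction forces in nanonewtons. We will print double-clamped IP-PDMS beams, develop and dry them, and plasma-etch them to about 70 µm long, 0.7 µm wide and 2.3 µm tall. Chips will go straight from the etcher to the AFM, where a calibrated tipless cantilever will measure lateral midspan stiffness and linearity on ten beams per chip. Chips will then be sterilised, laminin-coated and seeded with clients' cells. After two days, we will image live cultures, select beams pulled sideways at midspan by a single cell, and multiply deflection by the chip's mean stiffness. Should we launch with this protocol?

I need the stiffness measured on the AFM to be the stiffness the cell pulls against. The loading geometry matches, since both act sideways at midspan, and selecting single cells avoids competing pulls. Direct calibration spares me from assuming a bulk modulus, and linearity is checked. Bending stiffness goes as width cubed, so a 35 nm variation on 0.7 µm gives about 15%, but ten beams per chip will reveal that scatter.

What state is the beam in when measured, though? It is dry and fresh from the plasma. Assuming an oxygen-containing etch, I expect a stiff, silica-like skin on the silicone. Even a 20 nm layer on each sidewall would account for about 16% of the lateral second moment of area, so a skin tens of times stiffer than the core could dominate bending. That thickness is illustrative, but it shows why I cannot dismiss surface changes in a beam this narrow.

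Afterwards, the beam is sterilised, coated and kept in warm medium for two days. Oxidised silicone surfaces age, and the skin may hydrate or crack. Ethanol, if used, can swell the polymer and extract uncured material, while heat or UV can cure it further. Because both ends are clamped, slight swelling or shrinkage also changes axial tension and hence lateral stiffness. The laminin itself is probably too soft to matter much, but I cannot predict the size or even the direction of the other changes. They would affect all beams together, so averaging would preserve the error and the results could look very reproducible.

I would not launch yet, because the reported nanonewtons risk a substantial systematic bias. I would move calibration into medium at 37 °C after imaging and gentle cell removal, on the same chips, and confirm once on fully processed cell-free chips that the removal treatment leaves stiffness unchanged.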